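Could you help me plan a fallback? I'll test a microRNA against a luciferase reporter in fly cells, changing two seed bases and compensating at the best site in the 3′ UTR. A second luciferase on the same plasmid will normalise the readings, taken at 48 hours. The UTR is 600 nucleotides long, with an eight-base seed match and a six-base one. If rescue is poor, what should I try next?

Most people would blame uneven transfection, but your internal luciferase corrects for that.

I'd look instead at the fact that you're editing a piece that may be used twice. One edit can then abolish more interactions than you planned. Protein researchers see this when removing phosphorylation sites also weakens binding at nearby motifs, probably through lost flanking contacts.

Your altered seed would mismatch both sites, and you'd restore only one. Poor rescue might then persuade you to abandon a real target.

With bacterial small RNAs, the same bases can pair at two sites, so compensating the best can fail while wild-type repression continues. For your microRNA that's a suspicion, and you can check it directly. List every match to the mutated seed in the reporter transcript. Compensate each alone and then together, and test all versions with control, wild-type and mutant microRNA, normalising each reporter to its own control. If both sites contribute, the combined version should respond best to the mutant and escape the wild type.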